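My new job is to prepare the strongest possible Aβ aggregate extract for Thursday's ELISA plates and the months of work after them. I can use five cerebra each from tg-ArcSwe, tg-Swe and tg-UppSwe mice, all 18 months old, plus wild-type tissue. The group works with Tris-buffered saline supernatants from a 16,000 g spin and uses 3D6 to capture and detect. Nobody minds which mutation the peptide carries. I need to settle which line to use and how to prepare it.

If I rushed, I would grab a line with a heavy Aβ load and end up with the weaker extract. The tg-UppSwe mice have much less total Aβ, mainly because they deposit little Aβ1-40, but at this age they give the most 3D6-3D6 signal after 16,000 g. After 100,000 g they give the least. What matters is the signal in the fraction we actually use, so tg-UppSwe is my starting choice.

Is it certain to work? The order is known for these lines under our conditions, but that does not guarantee the yield of a particular brain. Nor can I assume it survives gentler homogenisation or different antibodies. I will keep the preparation unchanged and confirm it on our tissue.

1. I will bead-homogenise three cerebra per line separately, at 1:5 tissue to Tris-buffered saline, with wild-type alongside.
2. I will spin them for one hour at 16,000 g and 4 °C.
3. I will mix and divide each supernatant, spinning half at 100,000 g while the other half waits cold in a matching tube.
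4. I will assay both halves in dilution series, with the wild-type extract as my blank.
5. I will rank the lines on the 16,000 g halves and call any gap within the scatter between animals a tie.

The difference between halves tells me how much signal sediments, but cannot tell me its source. Homogenisation might release diffuse plaque material, or the Uppsala peptide might form large assemblies outside plaques. I do not need to resolve that to choose.

If much of it pellets, I will not write "small oligomers" on the tubes. I will record the spin, skip any further clarification and mix while aliquoting, just to be safe. Unless another line clearly beats it in our fraction, I am making the stock from tg-UppSwe.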